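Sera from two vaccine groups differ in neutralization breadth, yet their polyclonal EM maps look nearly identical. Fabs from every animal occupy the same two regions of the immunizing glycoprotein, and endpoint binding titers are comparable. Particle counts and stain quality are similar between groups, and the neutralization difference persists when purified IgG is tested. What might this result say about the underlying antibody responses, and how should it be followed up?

Most likely, the groups target the same regions with different fine specificity. At roughly 20 Å resolution, an antibody that depends on conserved residues can look identical to one that depends on variable neighbors. The purified IgG result places the difference in the antibodies themselves.

Breadth may also come from antibodies the maps miss because they are rare, need bivalent binding, or recognize a conformation your antigen presents poorly. At least with HIV Env, a related heterologous trimer can reveal responses to conserved sites that look empty on the immunogen in every animal, possibly because dominant strain-specific Fabs drop out. Another possibility is affinity maturation, since tighter binders often tolerate more variation, and endpoint titers barely separate affinity from abundance. The proportions of the two specificities could also differ.

I'd first test binding to glycoproteins from two or three strains that only the broad group neutralizes, then repeat the EM with the most discriminating one, using equal Fab inputs from every animal in both groups. If only the broad group binds it, also map separately on a related strain that both bind. Compare groups on each probe and on each animal's combined sites, including the original map, since any probe can miss responses. If a new site appears or one region stays occupied only in the broad group, you have your candidate. Confirm it by depleting IgG with wild-type versus epitope knockout protein and retesting neutralization.

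Alongside that, compare Fab off-rates by BLI, and Fab versus IgG neutralization at matched binding site concentrations. Slower dissociation supports affinity, while a group difference that disappears with Fabs suggests avidity.

Save cryo-EM for the implicated complex. If depletion leaves breadth intact, or the maps remain ambiguous, isolate monoclonals by screening for heterologous neutralization.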